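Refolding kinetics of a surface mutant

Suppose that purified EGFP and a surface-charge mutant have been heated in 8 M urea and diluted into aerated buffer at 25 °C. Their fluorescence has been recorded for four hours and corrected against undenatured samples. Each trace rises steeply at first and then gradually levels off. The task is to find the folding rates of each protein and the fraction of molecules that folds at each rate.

Purified fluorescent proteins can show chromophore maturation during refolding, even without deliberate reduction. For GFP, this typically supplies 10–20% of recovery at about 0.02 min⁻¹, mimicking very slow folding. Therefore, fit three rising exponentials with free rates, keeping the third only if supported. Separately, denature each variant with 5 mM dithionite, dilute into aerated buffer, and fit one exponential to obtain its reoxidation rate. If the slowest phase matches that rate, exclude its amplitude, A3, and report folding fractions of A1/(A1 + A2) and A2/(A1 + A2). This assignment is inferred, so check that removing oxygen suppresses the phase.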